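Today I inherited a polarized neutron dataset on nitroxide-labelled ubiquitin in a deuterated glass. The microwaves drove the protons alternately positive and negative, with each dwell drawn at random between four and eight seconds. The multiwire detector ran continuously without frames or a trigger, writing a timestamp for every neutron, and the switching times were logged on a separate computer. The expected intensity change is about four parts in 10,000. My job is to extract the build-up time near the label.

I will sort the events by time since each reversal, subtract the mean, and fit the build-up in the usual way. For each Q bin, that means dividing counts by the exposure accumulated in each time bin k, then calculating Z(Q,k) = I(Q,k) − ⟨I(Q)⟩. Upward and downward reversals stay separate, and the exposure correction matters because only the longer dwells reach the late bins.

With a change this small, I did stop to consider the detector. When a wire detector steps through frames in time with the microwaves, its readout can impose a repeating pattern that never averages away. Such data need the modulation of an identically framed blank subtracted.

Here, however, the acquisition has no frames and receives no trigger. My time bins exist only in software, and the random dwells prevent any free-running electronic rhythm from staying in step with the reversals. I therefore have no reason to request a cycled blank for that purpose, and subtracting one would add counting noise. I will include polarization-dependent incoherent scattering in the model and report the time constant with its uncertainty.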